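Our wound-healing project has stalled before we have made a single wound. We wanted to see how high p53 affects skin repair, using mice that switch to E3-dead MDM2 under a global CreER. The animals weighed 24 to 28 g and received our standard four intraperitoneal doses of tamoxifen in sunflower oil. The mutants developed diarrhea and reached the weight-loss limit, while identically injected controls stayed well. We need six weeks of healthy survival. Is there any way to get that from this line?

Most people would first cut the tamoxifen dose. That risks buying survival by leaving cells unswitched, which would undermine your skin experiment. I would keep a full dose and move it out of the abdomen.

Your controls show only that normal mice tolerate the injections. With this allele, intraperitoneal tamoxifen in oil can severely injure the intestine, apparently by stressing it while p53 is climbing. The same amount under the skin can give similar recombination with an essentially normal gut.

1. Have the subcutaneous route added to your protocol, retaining your humane endpoints.
2. Prepare 20 mg/mL tamoxifen. Deliver 150 µL (3 mg) once, followed by 100 µL (2 mg) daily for three days. Vary the site along the back, avoid the future wound area, and look for seepage.
3. Begin with a few unwounded mutants and wild-type Cre carriers, weighed every day. Harvest at five and ten days from the first injection. Expect sustained p53, with an early p21 rise in intestine and spleen that fades by the second harvest.
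4. Demonstrate switching in gut and skin with allele-specific PCR, p53 staining and a reporter if you have one. Compare against any tissue saved from the sick cohort. A floxed Mdm2 deletion line makes a useful positive control, since it should lose weight by roughly day 4 even with this route.
5. Test plasma lipase, ALT and AST. A mouse of normal weight can still have lasting pancreatic or temporary liver damage.
6. Enroll both sexes in the main experiment and remeasure switching at its end, in case unswitched cells have expanded. If you extend to two months, allow for hernias in treated males of any genotype and log them separately.

This advice rests on small numbers, and the mechanism is unproven. If illness recurs, compare routes directly with equal dosing and recombination before giving up on the line.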